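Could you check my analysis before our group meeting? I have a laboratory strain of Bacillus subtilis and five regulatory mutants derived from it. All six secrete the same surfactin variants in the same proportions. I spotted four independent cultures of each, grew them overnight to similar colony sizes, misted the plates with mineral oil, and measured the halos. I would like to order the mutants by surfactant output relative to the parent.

Go ahead and rank them by halo width. Halos can mislead when strains make different surfactants, because a poorly soluble one may stay near the colony and give a small ring despite high activity. That situation calls for a drop-spreading test on colony extracts as well. Your strains secrete the same mixture, so differences in molecular mobility will not reorder them. Measure from colony edge to halo edge, calculate each strain's mean and spread across the four cultures, and compare each mutant with the parent. Treat differences within replicate error as ties.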